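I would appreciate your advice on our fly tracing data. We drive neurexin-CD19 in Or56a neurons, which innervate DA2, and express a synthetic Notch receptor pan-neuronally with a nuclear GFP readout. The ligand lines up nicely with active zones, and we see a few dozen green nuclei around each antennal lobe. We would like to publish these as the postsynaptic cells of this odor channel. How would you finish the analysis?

Hold off on calling those nuclei partners. Neurexin-CD19 can label other glomeruli's projection neurons despite excellent localization, probably by signaling at nonsynaptic contacts, and nuclei cannot show you which cells are wrong.

Switch to a membrane reporter and confine the receptor, carrying neuroligin's intracellular domain, to projection neurons of many glomeruli. Alongside your ligand, test CD19's extracellular domain placed after neuronal synaptobrevin's transmembrane segment and at syndecan's amino terminus. These are the likelier choices, although the evidence is narrow and other groups' findings are mixed, so check them too.

The key measurement is how many labeled uniglomerular neurons have dendrites outside DA2. Keep only ligands that do not exceed driverless controls, and list multiglomerular neurons separately.

For those that pass, compare DA2 neuron numbers with the known count and stain for tagged receptor if cells are missing. Try a second ligand copy and recheck specificity. Then repeat your map with both ligands, giving the fraction of hemispheres showing each cell type. Call novel ones candidates pending electron microscopy or paired recordings.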